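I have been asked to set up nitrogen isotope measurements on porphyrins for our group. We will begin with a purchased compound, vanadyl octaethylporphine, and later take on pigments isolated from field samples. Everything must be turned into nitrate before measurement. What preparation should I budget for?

Scheduling six hours of UV for everything would add needless time and solvent nitrogen to the pure compound, whose nitrogen goes almost entirely to nitrate in 0.05 M K2S2O8 and 0.5 M NaOH without irradiation. I can't assume that of field pigments. I'll divide those at working load, irradiate half the aliquots, then dry and digest all together, with separate blanks for each treatment. The purchased compound goes straight to digestion, while field samples keep their UV until corrected yield and δ15N both match within our required precision.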